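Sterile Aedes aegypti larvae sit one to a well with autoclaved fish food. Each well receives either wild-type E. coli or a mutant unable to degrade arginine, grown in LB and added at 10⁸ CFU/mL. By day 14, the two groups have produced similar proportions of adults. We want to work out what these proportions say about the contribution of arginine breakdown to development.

Take a simple model in which a larva's supply of bacterial nutrients is

S = aD + M.

Here D is the dose, a is the supply each cell carries from broth, and M is what bacteria make from the diet. Adult yield rises with S and then plateaus.

The mutation may reduce M. If aD alone approaches the plateau, both strains give similar yields anyway. Replication reduces noise but leaves aD unchanged. Lowering D to 10³ CFU/mL cuts that term 100,000-fold, making yield depend on M.

Therefore, run both doses together with washed cells, plate-verified inocula, equal food and uninoculated controls. Should the parent fail, titrate up to its lowest reliable dose. Fit the binomial model `adult ~ strain * dose + (1 | replicate)` and make multiplicity-corrected contrasts within doses.

M also depends on cell numbers, so plate the water over time and fourth instars. A low-dose loss points to metabolism when those counts match the parent's. Confirm it by complementation. Only a low-dose interval excluding meaningful loss supports dispensability.

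This mechanism is inferred from fatty acid degradation, and the experiment tests whether masking extends to arginine.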